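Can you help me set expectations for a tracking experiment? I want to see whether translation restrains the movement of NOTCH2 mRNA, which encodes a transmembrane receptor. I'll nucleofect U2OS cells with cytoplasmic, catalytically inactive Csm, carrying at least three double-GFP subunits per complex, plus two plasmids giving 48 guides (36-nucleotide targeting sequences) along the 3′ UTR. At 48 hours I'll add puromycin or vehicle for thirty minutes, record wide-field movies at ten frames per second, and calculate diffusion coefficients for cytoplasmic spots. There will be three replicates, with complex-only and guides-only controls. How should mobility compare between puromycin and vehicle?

Puromycin should increase mobility. Translating NOTCH2 mRNA is tethered to the endoplasmic reticulum through its ribosomes and nascent chains, and puromycin releases those chains and dismantles polysomes within minutes.

The label could mask this if it blocked translation or immobilised the RNA itself. However, Csm binds the 3′ UTR, clear of translating ribosomes, and cannot cleave. Even full occupancy, adding very roughly 20 MDa, should slow free diffusion only severalfold, much less than membrane anchoring does, and both groups carry that load.

The expectation therefore holds. Vehicle cells should show mostly slow, confined spots, while puromycin should give a larger mobile fraction and higher diffusion coefficients, with some spots remaining slow.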